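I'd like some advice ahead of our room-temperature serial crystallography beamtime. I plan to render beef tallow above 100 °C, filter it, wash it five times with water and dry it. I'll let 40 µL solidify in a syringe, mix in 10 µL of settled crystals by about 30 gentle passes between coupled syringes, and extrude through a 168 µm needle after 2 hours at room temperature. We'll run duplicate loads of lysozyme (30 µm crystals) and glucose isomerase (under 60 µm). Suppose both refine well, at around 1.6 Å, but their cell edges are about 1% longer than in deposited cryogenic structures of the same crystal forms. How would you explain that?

I start from the fact that cell edges come from spot positions, which depend on lattice spacing, wavelength and detector distance. A 1% distance error could lengthen both cells, but that is a millimetre or more in a typical setup, well beyond normal calibration error. A powder standard would exclude it.

Could the tallow be responsible? I would need it to swell two unrelated crystals by similar amounts. Washed, dried fat is largely insoluble triglyceride, the crystals retain their mother liquor, and they are added after it solidifies, so they escape the heat. Any water loss would tend to shrink them, while serious mechanical damage would be hard to reconcile with 1.6 Å diffraction.

If the carrier did nothing at all, I would still expect longer edges. Cryocooling contracts the protein and solvent and tightens crystal packing, commonly reducing cell volume by a few percent. Your 1% per edge is about 3% in volume, comfortably within that range.

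I would therefore explain the difference as the ordinary absence of cryogenic contraction. Compare your cells with deposited room-temperature structures of the same forms, which I expect to match within a few tenths of a percent.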